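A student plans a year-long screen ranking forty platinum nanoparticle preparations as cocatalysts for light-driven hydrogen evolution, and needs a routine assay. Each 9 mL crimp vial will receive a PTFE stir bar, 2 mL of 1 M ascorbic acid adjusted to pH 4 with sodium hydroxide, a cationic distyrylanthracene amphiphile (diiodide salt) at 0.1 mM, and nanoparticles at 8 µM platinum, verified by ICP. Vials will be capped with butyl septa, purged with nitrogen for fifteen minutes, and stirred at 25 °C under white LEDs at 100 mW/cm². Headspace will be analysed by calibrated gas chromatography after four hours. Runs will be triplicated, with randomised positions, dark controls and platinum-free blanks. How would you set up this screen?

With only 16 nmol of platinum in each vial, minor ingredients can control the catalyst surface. Iodide from the dye could adsorb there, but surface effects matter only if electrons arrive. What does this sensitiser need to supply them? A flexible distyrylanthracene must aggregate, or molecular motion drains its excited state. Concentrated electrolyte seems likely to encourage that, yet the plan never checks.

Contrary to that expectation, and found only by experiment, on evidence that is still thin, molar ascorbate dissolves the diiodide and abolishes its hydrogen production. The screen would then have nothing to rank. Added iodide reassembles the dye and still lets platinum work, so fear of poisoning is no reason to exclude it.

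I would first titrate sodium iodide into the actual mixture, following fluorescence to its plateau, probably near 25 mM. Confirm aggregates and hydrogen against a vial without added iodide, then screen all forty preparations at that dose with identical, unheated mixing.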